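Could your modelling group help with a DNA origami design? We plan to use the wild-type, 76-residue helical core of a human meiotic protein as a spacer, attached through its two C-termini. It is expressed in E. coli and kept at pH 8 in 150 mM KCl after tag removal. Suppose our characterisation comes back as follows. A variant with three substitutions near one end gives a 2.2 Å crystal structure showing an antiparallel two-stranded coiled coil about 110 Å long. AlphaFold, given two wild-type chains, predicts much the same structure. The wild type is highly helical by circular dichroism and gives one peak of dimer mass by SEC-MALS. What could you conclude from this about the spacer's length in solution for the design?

A continuous helix of 76 residues spans about 110 Å, so the crystal structure makes geometric sense. If the wild type adopts it in solution, the two C-termini will lie at opposite ends, as you want. The question is which of your observations actually shows that.

Circular dichroism argues against a largely unfolded protein, and SEC-MALS argues against aggregates or tetramers at the concentration measured. The tag is gone, the buffer is mild, and 2.2 Å is ample for tracing the chains, so none of those worries me.

However, neither helicity nor mass measures length. Two chains that each fold back into a hairpin could form a four-helix bundle with the same mass and nearly the same helical content, at roughly half the length. Its C-termini could be much closer together.

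The only measured length belongs to a variant in a crystal. Three substitutions sound minor, but residues near an end could be exactly those that hold a folded-back arrangement closed. Changing them could release an extended form, which crystal packing might then favour. AlphaFold's agreement is limited reassurance, because a sequence with a coiled-coil pattern invites a long, straight prediction, and the program doesn't calculate which competing fold dominates in your buffer. A single chromatographic peak could also come from either shape, or from rapid exchange between them.

I would conclude that you have a helical dimer of undetermined solution length, and hold the staple order for one measurement, SEC-SAXS on the wild type in your working buffer. The rod should give a radius of gyration a little above 30 Å and a maximum dimension near 115 Å, whereas a folded bundle should give roughly 20 Å and 60–70 Å. Design around 110 Å only if the scattering fits the rod. I am confident this would distinguish them, but would not bet the design on the rod beforehand.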